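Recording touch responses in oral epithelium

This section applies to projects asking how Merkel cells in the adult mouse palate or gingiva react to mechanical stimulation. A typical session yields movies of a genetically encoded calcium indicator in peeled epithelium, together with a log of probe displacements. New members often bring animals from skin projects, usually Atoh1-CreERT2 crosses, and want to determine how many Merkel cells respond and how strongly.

A driver chosen for skin is being used in the mouth, where its selectivity may fail. Atoh1-CreERT2 can mark predominantly non-Merkel cells there, and compression activates those cells as well.

1. Default to VGLUT3-Cre with GCaMP6f, because nearly all the epithelial cells it labels in palate are Merkel cells.

2. Co-stain every cross and region for GFP and keratin 8 before collecting data. Record specificity as double-positive cells divided by GFP-positive cells. This step is essential because movement controls cannot reject real signals from the wrong cells.

3. In gingiva, omit scattered cells and retain clustered ones, because even with VGLUT3-Cre most isolated cells lack keratin 8.

4. Outline single cell bodies of about 9–12 µm, because broad outlines can capture calcium waves in surrounding epithelium.

5. File older Atoh1-CreERT2 recordings under "labeled epithelial cells" unless the responders themselves stained for keratin 8, because fluorescence alone does not identify them.

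6. Allow any driver that shows high specificity in step 2, because the Atoh1 evidence is narrow and other reporters or induction schedules may behave differently.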